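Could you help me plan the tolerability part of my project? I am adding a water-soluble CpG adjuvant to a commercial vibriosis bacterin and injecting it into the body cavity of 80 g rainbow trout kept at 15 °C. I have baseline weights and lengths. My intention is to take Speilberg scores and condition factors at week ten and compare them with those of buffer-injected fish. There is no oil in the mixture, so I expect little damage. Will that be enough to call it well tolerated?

No, because affected fish could pass both checks. Trout can develop pigment without adhesions, and Speilberg grades below 5 ignore it. Meanwhile, abdominal fluid raises condition factor, K = 100 × weight (g) / fork length (cm)³, making swollen fish seem well fed.

Above all, give pigment and adhesions their own grades beside Speilberg, using 0 for none, 1 for single, 2 for moderate and 3 for extensive. Look for a swollen abdomen first, cut ventrally away from the needle track, and log fluid and leftover vaccine individually. Then examine the underlying fat for pigment, and check K against what you found.

Add a week-three sampling, since swelling may be gone by week ten. That timing rests on little evidence, so watch your fish between dates. You also need uninjected, bacterin-only and oil-adjuvanted groups to isolate and benchmark the CpG effect.

Preserve the injection site with fat, heart, liver, spleen and anterior kidney from everyone sampled. Request hematoxylin and eosin, plus martius scarlet blue for fibrin, and judge lesions against concurrent controls. At each date, run Kruskal–Wallis and Dunn's tests per score and report affected/examined counts.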